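Glance at a rhythm-locking score near zero, and you might decide that a neuron ignores the current applied to the brain. Yet during cerebellar stimulation, many thalamic neurons fire faithfully at two opposite moments of the cycle. The score sets one against the other, while a plot of spike timing reveals both.

Skull repair offers a quieter version. Delete a gene in only some of the tissues mending a hole in a mouse's skull, and a scan may register nothing, because old bone and unaffected growth dominate the volume. Sections measured surface by surface expose the deficit. In each case, the finding is lost when the pieces are combined.

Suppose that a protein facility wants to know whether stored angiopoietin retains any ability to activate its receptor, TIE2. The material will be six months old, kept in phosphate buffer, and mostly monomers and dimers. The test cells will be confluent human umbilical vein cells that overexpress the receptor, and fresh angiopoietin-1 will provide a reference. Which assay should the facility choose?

A remnant of activity may reach only some of its possible targets, and an overall reading then mostly reports the others. Weak angiopoietins, it happens, can switch on TIE2 in small spots where cells meet. A blot combines those spots with all the other receptor, which probably drowns them much as old bone obscures new. Partly active protein could be declared dead. And whereas recorded spikes can be reanalysed, a cell extract has lost its geography for good.

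The evidence comes from only a few ligands, but the facility should inspect junctions before certifying inactivity. It should treat intact monolayers for an hour, starting at a few hundred ng/mL, and stain for both phosphorylated and total TIE2. Someone who cannot see the phosphorylation image should outline several hundred contacts per condition. After background subtraction, a phosphorylated-to-total ratio consistently above vehicle in three independent experiments means that activity remains, however unimpressive the blot.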